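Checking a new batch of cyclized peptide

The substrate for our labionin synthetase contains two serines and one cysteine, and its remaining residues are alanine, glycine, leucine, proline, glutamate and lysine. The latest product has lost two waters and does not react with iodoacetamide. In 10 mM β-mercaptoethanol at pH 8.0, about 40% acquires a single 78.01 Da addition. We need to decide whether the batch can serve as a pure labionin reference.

Read the adduct as residual dehydroalanine (Dha), and hold the batch back. That reading would be unsafe if a dehydrobutyrine (Dhb) sat inside the ring beside the central labionin residue, because cyclization can activate such a Dhb enough for correct product to label heavily. Dhb comes from threonine, however, and this substrate has none. Complete labionin formation would consume both of its alkenes.

1. Inspect an untreated aliquot to confirm that the heavier species appears only with thiol.
2. Follow labeling until it levels off, because an early reading can undercount reactive molecules.
3. Calculate adduct/(adduct + unreacted) at the plateau. If both species ionize similarly, this estimates the share carrying Dha.
4. Hydrolyze and derivatize a portion for LC-MS. The negative iodoacetamide test points to a closed thioether, so the likely contaminant is lanthionine plus Dha, which weighs the same as labionin.
5. Repurify or remake the material, since a reference must be a single species. There is no need to build a linear Dhb control for this decision.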